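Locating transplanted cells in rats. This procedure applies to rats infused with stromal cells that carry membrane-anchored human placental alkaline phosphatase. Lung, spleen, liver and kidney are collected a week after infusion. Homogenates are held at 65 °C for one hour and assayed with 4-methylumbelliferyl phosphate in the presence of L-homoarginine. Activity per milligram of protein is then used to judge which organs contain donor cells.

1. Assay organs from several vehicle-infused rats in parallel. Mouse kidney can retain high endogenous phosphatase activity despite heat and inhibitor. That evidence is limited, so measure the background in rats yourself.

2. Subtract each organ's vehicle mean from its treated mean and give a confidence interval, because buffer blanks miss tissue activity.

3. Stain reserved tissue alongside vehicle and known positive controls to obtain independent evidence.

4. Report renal donor cells only when staining or reporter mRNA supports an excess over vehicle. Equally high, unstained kidneys indicate background. Without controls, kidney remains unresolved.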